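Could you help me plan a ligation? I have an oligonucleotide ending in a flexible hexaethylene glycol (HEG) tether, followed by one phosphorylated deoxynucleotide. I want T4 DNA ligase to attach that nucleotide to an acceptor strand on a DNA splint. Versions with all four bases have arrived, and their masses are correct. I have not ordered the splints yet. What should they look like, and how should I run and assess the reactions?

Your most important choice is the unpaired stretch of splint opposite the tether. Start with two thymidines. A run of adenines looks attractive because it stacks like a helix, but a long, stiff spacer can hold the junction beyond the tether's reach.

1. Match the length. A tether typically spans 0.79 times its extended phosphate-to-phosphate length, so HEG, at 24.5 Å extended, spans about 19 Å. For n stacked bases, set m = n + 1 and calculate the span in ångströms as d = √[(3.3m)² + (20 sin(17.3° × m))²]. Two bases give 18.6 Å, while six give about 29 Å. The match is a guide, with no sharp cutoff.

2. Use thymidines, especially if the spacer must be longer. At six bases, expect roughly fortyfold more product than with adenines, probably because thymidines loop out. By eight, even thymidines work poorly. Do not omit the spacer, since that also gives little product.

3. Set up single-turnover reactions at 20°C with 3.3 µM phosphorylated substrate, 4 µM ligase, and 1.25 equivalents each of splint and acceptor. Keep ATP at or below 33 µM, because more strands the adenylated intermediate. Check your buffer, as standard ligase buffer contains far more.

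4. Run a time course, including six and 20 hours, on a denaturing gel. Quantify substrate, product and adenylate, which runs about one nucleotide above substrate. If adenylate builds up, lower the ATP, check pairing or wait longer. If substrate mostly remains unreacted, suspect the spacer.

5. Include a splint mismatched at the tethered base, which should usually give about 100-fold less product. Avoid G as the mismatch for dT, because that pair can ligate efficiently.

6. Calibrate each base separately, since dA and dT may react much more slowly than dC and dG.

These rules rest on one ligase, one tether and one short junction, and looping is inferred without structures. Check neighboring spacer lengths on your own construct.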